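Plant physiologists stop photosystem repair by giving leaves streptomycin, which blocks chloroplast protein synthesis. It also slows removal of a protective pigment, although the enzyme responsible is made outside the chloroplast. That enzyme may be reacting to the stalled repair.

Binding assays use excess unlabelled antibody fragment to displace a labelled one from its receptor. If the labelled fragment carries a cell-penetrating peptide, binding can fall even on nominally receptor-free cells, possibly through lost nonspecific contacts. The mechanisms differ, but each blocker alters something assumed to be constant.

Exercise

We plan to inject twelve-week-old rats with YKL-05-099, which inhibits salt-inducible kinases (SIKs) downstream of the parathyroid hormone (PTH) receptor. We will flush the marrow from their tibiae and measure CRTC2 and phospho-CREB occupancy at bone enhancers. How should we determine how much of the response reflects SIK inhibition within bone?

Solution

Comparing treated and untreated animals assumes constant hormone levels, yet the difference collects everything a drug disturbs. Like pigment removal or background binding, PTH secretion could shift unnoticed. A rise would exaggerate the role of bone SIKs, and because it starts outside the sampled tissue, detecting it takes blood.

In mice, YKL-05-099 can raise PTH, the probable reason for a hormone-sized phospho-CREB response at kidney enhancers. The structurally unrelated SK-124 can recruit CRTC2 with neither increase. Findings vary between laboratories, and in rat bone this is only a suspicion.

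Test it with both compounds, matched vehicles and a PTH group, timing each response separately. Assay PTH and other hormones regulating your genes between 30 minutes and 24 hours, including at harvest. Seek an inhibitor that recruits CRTC2 while leaving PTH steady, and provisionally assign to SIKs the effects that both compounds produce.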